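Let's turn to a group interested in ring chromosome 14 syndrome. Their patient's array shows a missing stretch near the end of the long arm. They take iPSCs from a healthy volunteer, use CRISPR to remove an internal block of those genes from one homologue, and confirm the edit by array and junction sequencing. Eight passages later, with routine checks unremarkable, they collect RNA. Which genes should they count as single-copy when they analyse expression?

The deletion was cut into a healthy volunteer's linear chromosome, so there is no ring in this dish. Had they reprogrammed the patient's cells, we would insist on measuring copy number in every line from the same harvest as the RNA. Rings can interlock or become dicentric after sister chromatid exchange, then lose material that banding misses. But that behaviour requires a circular chromosome. Here, you take the confirmed edit coordinates, count the genes between them as single-copy, leave their neighbours at two, and run the expression analysis as planned.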